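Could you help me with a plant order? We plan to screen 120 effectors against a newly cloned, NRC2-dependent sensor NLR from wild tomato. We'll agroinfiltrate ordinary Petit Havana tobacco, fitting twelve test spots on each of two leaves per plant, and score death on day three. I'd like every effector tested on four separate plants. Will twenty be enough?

The arithmetic works, but I'd hold the order. Your assay asks a protein from one species to stay off among the signalling partners of another. Mismatched parts can activate each other unprompted, and replication merely repeats that error. Your sensor will meet tobacco's NRC helpers in every spot, so you could spend twenty plants collecting 120 false hits.

In Nicotiana benthamiana, some foreign sensors do activate the resident NRCs with no effector, and a weaker promoter may not stop them. For tobacco this is only my suspicion, so first infiltrate a few leaves with the sensor alone, beside empty vector.

If the sensor kills, try it in wild-type and nrc2/3/4 N. benthamiana. Death confined to wild type implicates the helpers, and you should move the screen into the knockout. Adding a tomato helper to tobacco would leave the resident ones in place. Start with NRC2 from your wild tomato, and accept it only if it stays quiet both alone and with your sensor, yet supports death with a known compatible pair. Then put sensor, helper and one effector in each spot, starting at an OD600 of 0.2. Recalculate the order for the smaller leaves, allowing room on each for sensor plus helper and for the known pair plus helper.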